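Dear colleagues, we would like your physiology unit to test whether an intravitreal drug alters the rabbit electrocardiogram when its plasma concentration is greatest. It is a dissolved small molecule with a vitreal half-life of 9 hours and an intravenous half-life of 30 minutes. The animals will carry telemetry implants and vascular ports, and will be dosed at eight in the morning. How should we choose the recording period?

Thank you for the details. Restraint can disturb heart rhythm, but your implants make it unnecessary during recording.

We would look harder at timing an effect in one organ from a drug's disappearance from another. Material that has left its source may still be queued along the route, and fast removal at the far end does nothing to shorten that queue.

With immediate passage from vitreous to blood, your peak would come at about two hours. With an intermediate stage as slow as vitreal loss, it would come near 14 hours, late that evening. A morning recording could then pass the drug as harmless before the heart had met its highest concentration. Such late peaks can occur, although other labs find early ones, so your compound's timing needs checking.

We suggest simulating direct transfer together with transit half-lives of 3, 9 and 27 hours. Then run a pilot with blood drawn at 0.5, 1, 2, 4, 8, 12, 16, 22, 27, 36 and 54 hours. We will estimate the transit compartment's rate from those concentrations, leaving your vitreal and intravenous parameters untouched, and compare the curve with the direct prediction. Until that is done, plan to record continuously from before dosing through at least 27 hours, and narrow the period only around a measured peak.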